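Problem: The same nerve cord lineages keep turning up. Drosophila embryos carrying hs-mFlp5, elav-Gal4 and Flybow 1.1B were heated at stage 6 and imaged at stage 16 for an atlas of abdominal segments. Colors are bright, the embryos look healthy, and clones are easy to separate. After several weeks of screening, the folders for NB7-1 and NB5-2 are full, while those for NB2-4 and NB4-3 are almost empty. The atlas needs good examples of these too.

Likely cause: Those neuroblasts delaminate late. Recombination seems to follow delamination, often coming after the first division, so early heat seldom marks them, and further screening helps little.

Remedy: Shock a separate batch once at stage 11, about 6–7 hours after laying at 25°C. Keep a batch shocked at stages 5–8 for early lineages, and expect many clones in either batch to lack first-born cells.

Check: These windows are not proven optimal, so count lineages per batch and move the shock toward the delamination time of any that stay rare.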